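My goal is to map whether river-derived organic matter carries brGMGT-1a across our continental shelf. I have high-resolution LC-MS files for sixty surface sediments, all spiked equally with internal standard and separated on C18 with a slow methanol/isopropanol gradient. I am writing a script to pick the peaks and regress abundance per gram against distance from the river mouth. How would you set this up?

Settle the picking window before fitting anything. Have the script locate brGDGT-1a (m/z 1022.010), then search 1019.994 at 3 ppm, starting with the next minute and allowing two maxima. An earlier window, modelled on bridged isoprenoids, would probably feed noise into your regression. This timing is documented for only one gradient, so verify it with a characterised extract and inspect whole traces. Accept candidates only where MS/MS shows suppressed alkyl chain loss, which distinguishes them from brGDGT-1b. Add both confirmed areas, normalise to standard and sediment mass, and then fit against distance.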